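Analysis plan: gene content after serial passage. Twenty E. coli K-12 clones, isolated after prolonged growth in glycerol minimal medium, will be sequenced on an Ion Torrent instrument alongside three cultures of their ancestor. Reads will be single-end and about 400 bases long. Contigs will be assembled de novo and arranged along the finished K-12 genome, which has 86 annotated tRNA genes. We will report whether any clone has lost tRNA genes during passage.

Direct comparison with the reference would wrongly suggest that every clone had deleted about half its tRNA genes. Reads of this length cannot span long tandem arrays or rRNA operons. Contigs break there, and whole loci can drop out of the ordered sequence.

We will therefore proceed as follows.

1. We will run one tRNA predictor on the reference and on every ordered assembly.
2. We will subtract from the reference total all tRNAs in rRNA operons and in repetitive arrays about a read long or longer, retaining no representative copies. We will check these loci against our contig breaks.
3. We will take about 46 genes as a provisional expectation. Because recovery may differ with this instrument and assembler, the final range will be centred on the median of the identically processed ancestors.
4. We will align each clone to the reference. Absences at shared repeat breaks will be scored as unresolved, while isolated tRNAs missing from unique sequence will be investigated as possible deletions.

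Low counts will not trigger additional sequencing of the same kind, since depth cannot bridge these repeats.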